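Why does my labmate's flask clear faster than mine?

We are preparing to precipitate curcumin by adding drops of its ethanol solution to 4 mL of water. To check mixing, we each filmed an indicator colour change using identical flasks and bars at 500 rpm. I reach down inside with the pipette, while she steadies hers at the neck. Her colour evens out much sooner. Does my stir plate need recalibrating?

Suspect the pipette position before the plate. Her drops fall farther, and in such small volumes an extra few centimetres can make mixing around five to eight times quicker. You would get only about three to five times from doubling your rpm. Falling drops probably penetrate into the moving liquid, though that is unconfirmed and the numbers may differ for your flask.

To find out, use one plate and clamp the tip at the surface, at her height and halfway between. Try each at 250, 500 and 750 rpm, since slow stirring can cancel the advantage.

Backlight the flask in a square water tank. Shoot four or more videos per setting at 240 frames per second, each showing one drop of equivalent base entering acidified methyl red and thymol blue. Plot the standard deviation of normalised green intensity in a fixed patch, and read off when it has settled 95% of the way. Distrust differences smaller than your scatter.

Then compare curcumin size, polydispersity and yield, and write both height and speed into your shared protocol.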